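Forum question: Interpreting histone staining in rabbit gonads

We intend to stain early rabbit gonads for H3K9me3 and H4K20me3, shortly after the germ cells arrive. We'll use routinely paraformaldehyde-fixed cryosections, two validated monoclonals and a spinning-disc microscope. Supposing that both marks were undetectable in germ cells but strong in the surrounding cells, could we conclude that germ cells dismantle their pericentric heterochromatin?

Best answer: Your two negatives would share one preparation, and your positives would all come from another kind of cell. If processing hampers detection in a particular cell type, several antibodies can fail there together, so their agreement adds little.

Both of your marks can falsely seem absent from E11.5 mouse germ cells after routine fixation, despite normal somatic staining. A change in epitope availability is one unproven explanation. Rabbit needs its own check, but you could be mistaking reduced marks for vanished ones.

Try what preserves the mouse signal, which is more fixation, before reaching for antigen retrieval. Give half your washed slides 30 minutes at 37 °C in 4% paraformaldehyde, then stain and image all of them alike. Recovered foci would rule out complete loss. Also make drying-down spreads from fresh gonads, and call a mark lost only if it is missing from those and the post-fixed sections.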